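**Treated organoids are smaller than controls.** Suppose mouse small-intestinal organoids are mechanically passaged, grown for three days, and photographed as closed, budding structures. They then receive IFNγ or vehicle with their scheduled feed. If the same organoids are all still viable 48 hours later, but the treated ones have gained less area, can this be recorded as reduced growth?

The standard reading is that less organoid area means less growth, and it can mislead when IFNγ goes onto newly broken fragments. Some may then fail to establish despite a normally tolerated dose, so growth assays need a gap between seeding and treatment.

Here, exposure begins at a day 3 feed, when establishment is already complete, and the same organoids are followed throughout. Losses at seeding cannot account for the difference, and no added waiting step is needed. Keep the protocol, and record the smaller area gain as reduced growth relative to vehicle.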